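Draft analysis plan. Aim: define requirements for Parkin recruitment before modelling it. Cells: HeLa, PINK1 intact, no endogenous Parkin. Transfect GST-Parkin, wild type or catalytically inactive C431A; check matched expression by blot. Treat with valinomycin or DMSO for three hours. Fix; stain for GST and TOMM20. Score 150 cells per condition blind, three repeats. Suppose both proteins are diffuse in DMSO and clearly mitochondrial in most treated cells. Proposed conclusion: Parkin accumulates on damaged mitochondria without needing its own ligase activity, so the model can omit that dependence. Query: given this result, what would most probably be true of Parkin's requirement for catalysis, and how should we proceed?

Blind scoring and matched expression make observer bias and unequal dosage unlikely explanations. HeLa cells have no endogenous Parkin to rescue the mutant, and C431A removes the catalytic cysteine, so residual activity is implausible. Valinomycin depolarises mitochondria and stabilises PINK1 as intended, while the diffuse DMSO staining argues against constitutive aggregation. I would believe that this fusion is recruited without catalysis.

Does that extend to Parkin itself? Normally PINK1 phosphorylates the little ubiquitin already on the outer membrane, Parkin binds it, and activated Parkin adds more ubiquitin for PINK1 to phosphorylate. That feedback builds most of the docking sites, so inactive Parkin should accumulate poorly. Strong recruitment of C431A suggests that something is compensating.

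GST is the obvious candidate, because it dimerises. Each dimer would carry two phosphoubiquitin binding sites and could hold on to a sparsely marked membrane that a monomer would soon leave. A bulky N-terminal fusion may also loosen Parkin's autoinhibition and ease binding. Either effect would still need PINK1 activation, so the DMSO control would look clean. The wild type carries the same tag, and a yes or no score at three hours could conceal a large difference in rate.

I think native Parkin most probably still needs its ligase activity for efficient accumulation, with GST bypassing that need. I am fairly confident of the requirement, though less sure how the tag would overcome it. Keep the catalytic feedback in the model, alongside weak initial binding that does not require it. Before concluding otherwise, repeat the comparison with untagged wild type and C431A, stained with a Parkin antibody, and measure mitochondrial enrichment over a time course. I expect untagged C431A to remain largely cytosolic.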